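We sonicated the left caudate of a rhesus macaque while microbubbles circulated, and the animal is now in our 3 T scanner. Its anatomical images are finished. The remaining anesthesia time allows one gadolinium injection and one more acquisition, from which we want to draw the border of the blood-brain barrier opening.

A voxel's brightness reflects native tissue contrast, gadolinium in blood, and leaked gadolinium. Isolating leakage means reducing the first two. MPRAGE's strong tissue contrast can conceal faint enhancement. FLASH reduces that contrast but keeps vessels bright. What distinguishes blood is motion, which destroys signal along a spin echo train.

Therefore, acquire T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE, TR 700 ms, TE about 6.4 ms) and outline the enhancement. Results vary between laboratories, so verify that large vessels are dark and the right caudate lacks similar foci.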